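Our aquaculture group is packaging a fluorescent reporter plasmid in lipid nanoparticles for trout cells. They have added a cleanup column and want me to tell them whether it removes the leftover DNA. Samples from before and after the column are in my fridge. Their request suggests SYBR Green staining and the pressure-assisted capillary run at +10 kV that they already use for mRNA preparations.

Would I even see the leftovers disappear? With positive voltage, unpackaged plasmid hides within the signal from dye-stained particles, however nicely mRNA separates. Both samples could show the same shape even if the column works. What I need is a neutral wall coating to quiet electroosmosis, then about −10 kV with a 0.6 psi push toward the detector. That should send unpackaged DNA through comfortably first, giving me a peak to compare across cleanup. I cannot assume every lipid mixture behaves alike, so a plasmid spike must confirm its identity.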